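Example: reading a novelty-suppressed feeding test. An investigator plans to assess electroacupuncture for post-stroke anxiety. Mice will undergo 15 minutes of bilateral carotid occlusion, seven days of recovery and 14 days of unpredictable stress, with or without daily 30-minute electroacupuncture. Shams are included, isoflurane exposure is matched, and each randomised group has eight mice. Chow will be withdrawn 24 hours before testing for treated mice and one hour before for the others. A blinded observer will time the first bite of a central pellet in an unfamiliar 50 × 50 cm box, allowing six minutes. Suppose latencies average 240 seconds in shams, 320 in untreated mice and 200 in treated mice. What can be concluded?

Novelty-suppressed feeding sets hunger against reluctance to enter an exposed, unfamiliar space. A mouse bites sooner if it is less anxious or if it is hungrier, so latency indicates anxiety only when the drive to eat is comparable between groups.

Here it is far from comparable. A 24-hour fast largely depletes a mouse's liver glycogen, commonly costs it roughly a tenth or more of its body weight and strongly motivates feeding. One hour without chow does very little. Only the treated mice receive the long fast, and it pushes latency in the same direction as the hoped-for benefit. Hunger could plausibly account for their entire 120-second advantage over untreated mice, as well as their eating 40 seconds sooner than shams. Randomisation, blinding and matched isoflurane do not remove this difference.

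Nothing can therefore be concluded about whether electroacupuncture reduces anxiety. The 80-second delay in untreated mice relative to shams is at least measured under equal fasting, but it could reflect reduced appetite as well as anxiety, and many barely hungry mice may reach the 360-second limit without eating.

The investigator should withdraw chow for the same period in every group, record weight loss, and measure home-cage intake for five minutes immediately after the test. Mice that never bite should be treated as censored observations in a survival analysis. A shorter latency with equal fasting and similar home-cage intake would then support an anxiety-reducing effect.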